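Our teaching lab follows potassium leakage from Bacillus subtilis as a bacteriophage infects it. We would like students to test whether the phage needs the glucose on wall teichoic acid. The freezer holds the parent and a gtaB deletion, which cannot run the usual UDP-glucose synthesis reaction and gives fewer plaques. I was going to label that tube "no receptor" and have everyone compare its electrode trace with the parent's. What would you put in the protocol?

Hold off on that label, and obtain a deletion of tagE, the transferase that attaches glucose to wall teichoic acid. Removing a precursor supplier such as GtaB need not have the same effect, because any remaining precursor can still be attached. In E. coli, the equivalent supply mutant, galU, responds to colicin N almost normally, while the glucose transferase mutant shows no short-term efflux. That does not establish that gtaB leaks, so check it directly.

Before the class, run the parent, gtaB and tagE on the electrode at the students' phage dose and recording time. Plaque counts cannot replace this pilot, because they reflect repeated infection cycles and may rank strains differently.

Include untreated cells of each strain. Zero traces at addition, subtract untreated drift, and divide each mutant's corrected initial slope by the parent's across at least three independent runs.

Accept a negative control only if it matches its untreated trace. If gtaB responds but tagE does not, measure teichoic acid glucose before anyone concludes that the sugar is unnecessary.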